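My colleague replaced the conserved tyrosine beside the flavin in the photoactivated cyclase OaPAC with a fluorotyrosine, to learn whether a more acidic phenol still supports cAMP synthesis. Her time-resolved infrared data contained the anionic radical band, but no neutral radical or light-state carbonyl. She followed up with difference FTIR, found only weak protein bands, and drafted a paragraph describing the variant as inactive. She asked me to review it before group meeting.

Measure ATP conversion with the blue light kept on, I told her, because that alone can support the paragraph. Couple pyrophosphate release to NADH oxidation, follow 340 nm over a range of ATP concentrations, and fit v = kcat[E][S]/(KM + [S]). Compare both constants and their ratio with wild type, since a lower KM can offset slower turnover and leave efficiency almost intact. Verify the rates in quenched samples, adding the coupling mixture after illumination.

Her draft counts the FTIR as corroboration, but each technique has its own blind spot. Activation too rare to register per pulse can still populate a state lasting seconds. Protein that adopts a lit-like shape in darkness contributes no backbone difference signal. She should therefore compare absolute dark rates too.

I also suggested recording visible absorption before and during sustained illumination, where even a fraction of the normal red shift would be encouraging. Precedent is sparse, and phenol pKa cannot decide the matter because fluorination also changes reduction potential. For now, "inactive" should become "not yet assayed."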